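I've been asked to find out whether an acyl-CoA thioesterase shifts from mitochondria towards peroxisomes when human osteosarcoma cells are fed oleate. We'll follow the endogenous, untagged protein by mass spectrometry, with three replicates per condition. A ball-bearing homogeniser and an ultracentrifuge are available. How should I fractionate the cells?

Mistargeting by a tag is the obvious worry, but our protein carries none. What matters more is that I'm measuring movement between two places, which is visible only so far as the method tells those places apart. A technique with excellent overall resolution can still blur a pair that is similar in the property it sorts. If I picked a density gradient on reputation and these organelles banded close together, a real relocation could look like no change.

In one osteosarcoma line, closely spaced differential spins resolve peroxisomes from mitochondria better than 8–18% equilibrium iodixanol, probably because pelleting depends on diameter squared. Other groups' experience differs, including good separation of pelleted mouse liver material on denser gradients, so I'll pilot it.

I'll lyse gently in detergent-free isotonic sucrose, clear at 200 × g, and take nine pellets up to about 120,000 × g, plus the supernatant. Before committing the replicates, I'll check that the two marker profiles differ both with and without oleate. I'll include ER and endosomal markers, since either could pass for a peroxisomal destination.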